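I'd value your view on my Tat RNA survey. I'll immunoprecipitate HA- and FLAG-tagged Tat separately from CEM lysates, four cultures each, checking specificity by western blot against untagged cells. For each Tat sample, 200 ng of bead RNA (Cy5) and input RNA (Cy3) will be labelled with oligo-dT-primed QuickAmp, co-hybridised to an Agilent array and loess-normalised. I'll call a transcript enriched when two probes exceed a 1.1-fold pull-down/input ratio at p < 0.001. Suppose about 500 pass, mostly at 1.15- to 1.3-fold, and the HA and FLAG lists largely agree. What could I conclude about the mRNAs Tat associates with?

A ratio of 1.15 to 1.3 is only 0.2 to 0.4 log2 units. Because equal RNA masses are labelled and loess centres the ratios, it measures a transcript's share of bead RNA relative to its share of input. Real binding could be this small after dilution by background, but systematic biases must be smaller still for it to be recognised.

Nonspecific recovery is the main competitor. Beads and antibodies retain RNA unevenly according to length, structure and associated proteins, plausibly by tens of percent to severalfold. A transcript recovered at 0.12% against a typical 0.10% would already pass. The untagged western establishes protein specificity but says nothing about this RNA background.

Labelling adds another bias. Pull-down RNA is always Cy5, and gene-specific dye effects of roughly 10 to 30% can survive loess, which corrects intensity-dependent trends. Bead RNA also undergoes longer handling, so differential breakage can alter oligo-dT-primed yields. Both effects could match the entire observed signal.

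These errors would recur across cultures, across probes for one transcript and largely across both tags. Small p-values and HA/FLAG agreement therefore establish reproducibility without establishing dependence on Tat.

The supportable conclusion is that about 500 transcripts are slightly overrepresented in the pull-down channel. They cannot yet be called Tat-associated, and much of the list could be background. The deciding experiment is matched HA and FLAG pull-downs from untagged cells, arrayed with dye swaps. Candidates should exceed those mocks, then be confirmed by RT-qPCR as percentage of input, ideally against an RNA-binding-deficient Tat mutant.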